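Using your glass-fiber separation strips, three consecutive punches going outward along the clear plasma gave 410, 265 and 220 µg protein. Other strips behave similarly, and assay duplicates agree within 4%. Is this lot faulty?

Probably not. A repeatable fall along the strip is more likely a feature of the separation than a faulty lot. On glass-fiber strips, the first 5 mm or so beyond the red cells can yield nearly twice as much protein per area as the rest, where recovery declines gently. The cause is uncertain, but your numbers fit that pattern, and your duplicates show that the assay is precise.

There are three things worth distinguishing:

- A positional gradient is the likeliest. Run the extracts on a gel at equal protein loading, where similar band patterns would indicate that mainly the amount is changing.
- The first punch may include some red cell material. Compare absorbance near 414 nm across the extracts for a hemoglobin peak, though the gradient can occur without one.
- The last punch may be incompletely filled if the strip was underloaded. Check that it lies well inside the wetted area and that you applied the recommended volume.

For your next run, apply a fixed blood volume and dry the strips flat. Discard the first 5 mm beyond the red boundary and extract one full-width piece from 5 to 20 mm, staying within the plasma. This skips the steep region and averages over the remaining slope, which small punches cannot do. Measure from the boundary rather than the end of the strip, because it moves with hematocrit and volume. The best window may vary with device and loading, so confirm it by mapping three strips from each of two donors in consecutive 5 mm slices.

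If replicate strips still differ across all proteins together, normalize to total protein, keeping the raw values because this also erases real differences between people. For discovery proteomics, digesting equal amounts of protein removes much of the difference, although individual proteins may still vary with position. For absolute concentrations, calibrate your window against liquid plasma from the same blood instead of assuming a volume per piece.

I would suspect the lot if you see red streaking, poor wicking or a clearly different profile from another lot loaded with the same blood. In that case, send the lot number, photographs, loading volume and these readings to technical support.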